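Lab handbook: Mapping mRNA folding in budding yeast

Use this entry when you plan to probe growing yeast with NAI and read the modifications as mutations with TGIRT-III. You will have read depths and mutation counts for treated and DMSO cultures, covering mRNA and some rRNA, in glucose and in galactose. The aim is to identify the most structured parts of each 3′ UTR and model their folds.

Low reactivity suggests pairing only if the base would have responded when unpaired. Adenine normally responds strongly in SHAPE, yet it responds least in Arabidopsis seedling mRNA with this reagent and enzyme. The evidence is limited, and whether yeast behaves alike has to be checked.

1. Keep well-covered positions, because sparse counts give noisy rates. A threshold of 1,000 reads works.

2. Before normalizing, plot cumulative distributions of mutation rates for A, C, G and U, showing treated and DMSO samples for each sugar. This step matters most, since pooling bases hides a weak responder. If adenine rises as much as the others, analyze as usual and skip the rest.

3. If adenine lags, compare the four bases at rRNA positions known to be unpaired and accessible. Weak adenines there implicate the assay, although you cannot tell whether the reagent or the enzyme is responsible. Normal adenines there point to real pairing or protection in the mRNA, which an adjustment could erase.

4. If the assay is implicated, see whether adenine still separates paired from unpaired sites. If so, try normalizing each base separately, which retains that information. If not, try folding without adenine constraints. Neither change is a proven fix, and it is not settled that the lag distorts models, so keep a change only if it improves agreement with a known structure.

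5. Draw conclusions over regions. Compare 50-nucleotide windows, or calculate log2(galactose reactivity / glucose reactivity) at matched positions and smooth over 10 nucleotides. This makes you less dependent on any one position.

6. Repeat comparisons between regions with adenines excluded, because an average still reflects base composition.

Report an A-rich UTR segment as structured if its other bases support that reading. Let its quiet adenines add to the case only after known unpaired adenines have responded in your cultures.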